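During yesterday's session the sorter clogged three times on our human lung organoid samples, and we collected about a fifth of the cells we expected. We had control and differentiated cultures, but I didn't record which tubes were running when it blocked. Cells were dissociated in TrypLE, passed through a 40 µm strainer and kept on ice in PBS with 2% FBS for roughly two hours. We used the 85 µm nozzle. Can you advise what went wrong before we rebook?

Most likely the cells clumped again during the two-hour wait, helped by DNA from dying cells, and the 85 µm nozzle left little margin. Next time, use calcium- and magnesium-free PBS with 1% BSA, 25 mM HEPES and 10 µM Y-27632. Treat with DNase I (100 µg/mL for 10 minutes at room temperature, in magnesium-containing medium), then wash into that buffer with 2 mM EDTA. Aim to sort within 30 minutes, at 1 to 3 million cells/mL, filtering each tube immediately before loading.

Book the 100 µm nozzle at about 20 psi. Differentiated cells can be larger and more fragile, although we can't tell whether they were responsible. Run controls first, log any blockages and move to 130 µm if they persist.

The other candidate is incomplete digestion or leftover matrix, since small clusters pass through a 40 µm strainer. Dissolve the domes with dispase or cold recovery solution before TrypLE. If yours are adult alveolar organoids differentiated with a LATS inhibitor, they can need up to 30 minutes of digestion, checked every four minutes. Should those still resist, try giving the inhibitor in complete expansion medium, since withdrawing Wnt activators and growth factors can make them hard to dissociate intact.

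Before rebooking, take a spare well of each condition through the preparation, checking counts, viability and appearance immediately and after two hours. Clusters at the start indicate poor digestion, while stringy clumps appearing later indicate DNA. A low starting count would mean some cells never reached the sorter. On the day, collect into BSA-coated tubes containing medium, and have the stream alignment rechecked after any clog.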